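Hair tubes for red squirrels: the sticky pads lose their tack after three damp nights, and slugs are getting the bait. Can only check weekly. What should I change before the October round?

I'd change the adhesive and switch to bait that slugs can't eat. Try pads cut from rodent glue board, which generally stays tacky in damp better than double-sided tape. Keep them to about 2 cm square, on blocks fixed to the tube roof, so they take hair without holding a mouse or small bird. Outdoor carpet tape is the alternative if the glue proves too aggressive.

Keep water off them too. Set the blocks about 5 cm inside each end, tilt the tube slightly, drill a few drain holes and move it out along a branch, away from water running down the trunk. Prepare the blocks indoors and swap them at every visit, since little will stick to wet plastic.

Use whole hazelnuts in the shell, with one or two glued or wired in the middle so some lure lasts the week. If slugs still foul the pads, add a wide band of copper tape around each entrance, though results are mixed. Avoid slug pellets.

Before October, hang a few tubes with each adhesive somewhere damp and test them with a clean paintbrush on days three, five and seven. If neither lasts, prebait for a week without pads, so squirrels are already visiting when fresh ones go in.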